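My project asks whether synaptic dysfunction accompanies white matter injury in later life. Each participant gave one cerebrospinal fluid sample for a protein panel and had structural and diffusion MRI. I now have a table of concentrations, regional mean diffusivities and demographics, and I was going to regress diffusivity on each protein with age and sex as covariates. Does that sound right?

A concentration is protein per volume of fluid, and a voxel's diffusivity reflects all its water, including stray cerebrospinal fluid. Larger ventricles may therefore lower one and raise the other, imitating your hypothesis despite anisotropy masking or controlling for white matter volume.

Compute V, the standardized residual of ventricular volume regressed on intracranial volume. Run each protein and region with and without V in identical participants, and compare estimates and intervals. Those that persist are independent of ventricular size. Substantial shrinkage leaves the biology unresolved, since V also captures genuine tissue loss.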